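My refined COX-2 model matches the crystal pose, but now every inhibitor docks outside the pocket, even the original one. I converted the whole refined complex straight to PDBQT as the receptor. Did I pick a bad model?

Your model is probably fine. If you converted the whole complex, the original inhibitor is now part of the receptor, so the docking program sees a full pocket and puts everything elsewhere. Even the original ligand can't fit on top of its own copy.

To confirm, open the receptor PDBQT itself in PyMOL and look for the inhibitor in the channel beyond Arg120 and Tyr355. The command "show spheres, organic" should reveal it, but inspect the site too, since conversion can change residue labels.

Go back to the refined complex and save the ligand separately as your reference. Delete it from the receptor in every chain, along with detergents and, for this first run, waters. Keep the haem, which a blanket deletion of nonprotein atoms would also remove. Add hydrogens and regenerate the PDBQT with Meeko or AutoDockTools, then rebuild any precomputed grid maps, because the old ones still describe a blocked site. Don't minimise the empty receptor, as that can close the pocket you just refined.

Centre a box of about 20 to 22 Å per side on the saved ligand, and redock that compound first from a freshly prepared conformer. In Vina, exhaustiveness 16 to 32 is plenty for this check. A top pose within 2 Å heavy atom RMSD of the reference, measured without fitting the ligands onto each other, means you can move on to the rest. Prepare carboxylic acid inhibitors as anions.

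If it still lands outside an empty pocket, display the box over the receptor. Refinement can shift the coordinate frame, so a centre copied from the crystal structure may miss the site. If the box is right, put the crystal receptor through the same procedure. Failure with both points to preparation or settings, while success with only the crystal is the time to look for an obstructing side chain or try another refined model.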